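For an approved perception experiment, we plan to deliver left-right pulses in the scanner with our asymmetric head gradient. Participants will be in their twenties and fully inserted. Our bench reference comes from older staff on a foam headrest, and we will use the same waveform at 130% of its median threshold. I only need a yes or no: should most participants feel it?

You are applying a reference to a new group and position, which often invites error. On this facial axis, bench thresholds can substantially exceed scanner thresholds, probably partly through older age and footward placement. That spoils predictions that a pulse will go unnoticed.

It may well happen here too, but consider the direction. Your pulse already exceeds the bench median, and younger, deeper-lying participants should have lower thresholds still. That would only enlarge the majority who feel it, so the size of the shift cannot change your answer. Expect a yes, and use the bench reference for that prediction, though not as assurance that the pulse will be comfortable.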